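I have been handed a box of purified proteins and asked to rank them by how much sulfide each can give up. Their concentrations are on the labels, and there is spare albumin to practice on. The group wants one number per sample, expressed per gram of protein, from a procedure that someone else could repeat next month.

What actually frees the sulfide? My instinct says a reductant, but alkali does it unaided. Ascorbate would be a mistake, since it greatly depresses release in NaOH at 80 °C. What I need is enough heating time, with zinc already there to catch the product.

Each 50 µL sample, holding 0.5 mg protein, therefore gets 100 µL of 0.4 M trisodium phosphate (steadier than NaOH), 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. I will shake the closed tubes at 95 °C for the full 45 minutes.

After spinning for 2.5 minutes at 8,000 g and washing three times in PBS, I will give each pellet 200 µL water and 50 µL of color reagent (70 mM N,N-dimethyl-p-phenylenediamine, 40 mM ferric chloride, 4 M HCl). Half an hour later I can read 663 nm against blanks and sulfide standards carried through everything.

Albumin should land near 270 µmol/g. My ranking will reflect alkali-labile sulfur, disulfides included, so I cannot call it polysulfide content.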